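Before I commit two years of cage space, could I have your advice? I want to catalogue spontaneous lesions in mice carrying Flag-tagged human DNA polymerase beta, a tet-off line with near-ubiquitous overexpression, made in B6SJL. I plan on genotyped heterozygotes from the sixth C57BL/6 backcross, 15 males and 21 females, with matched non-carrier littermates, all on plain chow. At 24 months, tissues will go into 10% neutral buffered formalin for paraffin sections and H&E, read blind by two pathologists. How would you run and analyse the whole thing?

I'd run it as planned, with a standard tissue list and necropsy of every early death or humane cull. Plain chow keeps a tet-off transgene on. Could leftover SJL genes produce lesions? After six backcrosses, only roughly 1–2% remains, and littermates share that equally except near the insertion, so they're the right comparison.

Have both pathologists use agreed grading criteria, then reconcile differences while still blind. Report each lesion's incidence by genotype and sex with confidence intervals, using Fisher's exact test, or an age-adjusted test if survival differs. Add Kaplan–Meier curves. With 36 carriers you'll detect large differences, so prespecify a few main lesions and treat the rest as descriptive.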